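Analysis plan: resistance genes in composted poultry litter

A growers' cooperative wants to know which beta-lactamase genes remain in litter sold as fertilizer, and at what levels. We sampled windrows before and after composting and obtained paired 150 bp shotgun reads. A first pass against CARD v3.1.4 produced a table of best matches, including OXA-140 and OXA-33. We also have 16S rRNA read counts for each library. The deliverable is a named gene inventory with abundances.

The first-pass names will be treated as provisional. This release lists two partial copies of OXA-4 (831 bp) as OXA-33 (768 bp) and OXA-140 (705 bp). Accepting the table could therefore count one gene repeatedly and divide its abundance.

The essential step will be aligning every matched reference against its whole family. An entry wholly contained in a longer allele will be merged with it, however few hits that allele received. If several alleles contain it, all will remain candidates. This points to OXA-4 here, and we will not substitute the better-known OXA-1.

We will repeat the search with ties retained and record the ambiguous fraction. Each sample will then be assembled, and predicted genes will be compared with full-length references. Reads will be mapped back to check for even coverage and minority variants. We will name an allele only when the complete gene distinguishes it, keeping independently supported variants separate.

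Counting each read once, we will calculate copies per 16S gene as (gene reads / gene length) / (16S reads / 16S length). The inventory will give the family, supported allele, and merged labels.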